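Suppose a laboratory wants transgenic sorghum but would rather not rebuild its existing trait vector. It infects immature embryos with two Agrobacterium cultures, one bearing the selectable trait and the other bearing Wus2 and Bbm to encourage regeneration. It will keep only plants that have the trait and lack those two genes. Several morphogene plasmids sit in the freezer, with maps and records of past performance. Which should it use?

Pick the plasmid with a strong promoter, such as PLTP, on Wus2 as well as Bbm. The cells you hope to grow into plants never receive Wus2, so other cells must make enough protein to share. A weak Axig1:Wus2 cassette can have an excellent record in single-vector work, where each cell serves itself, and still give you nothing here. The evidence for blaming the promoter is thin, so compare plasmids in parallel if unsure. When delivery looks good but trait-bearing shoots never come, change that cassette before dissecting more embryos.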